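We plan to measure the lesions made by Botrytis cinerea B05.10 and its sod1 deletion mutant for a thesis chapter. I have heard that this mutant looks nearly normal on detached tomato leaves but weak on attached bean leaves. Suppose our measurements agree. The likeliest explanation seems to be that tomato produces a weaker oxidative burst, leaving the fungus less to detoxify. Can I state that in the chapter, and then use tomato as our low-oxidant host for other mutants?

No. The difference between the assays is real, but your explanation is unproven. B05.10 mutants lacking SOD1 lose little or no virulence on detached tomato and show stronger defects on attached bean, Nicotiana benthamiana and Arabidopsis.

Consider how the numbers arise. Each lesion reflects the strain, the leaf and the way that strain fares on that leaf. Define the defect as D = mean log lesion size of the parent − mean log lesion size of the mutant. Anything that scales both strains equally cancels, but anything that treats them differently remains.

Your comparison can then be split in two:

D(attached bean) − D(detached tomato) = [D(attached bean) − D(attached tomato)] + [D(attached tomato) − D(detached tomato)].

The first bracket concerns the host, and the second concerns detachment. You would have measured only their sum, so either could account for it. Neither bracket measures an oxidative burst.

The missing term tells you what to do. Inoculate the parent, sod1 and any new mutant on attached and detached leaves of same-age tomato plants and on attached bean. Use one batch of ungerminated conidia per strain at 100,000/mL, in identical 20 µL droplets of Gamborg's B5 with 25 mM glucose. If the defect appears on attached tomato but fades on detached tomato, detachment matters. If it stays small on both, that points to the host, although it still does not identify the burst.

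Because no single host reveals every defect, judge your other mutants alongside the parent on all four hosts simultaneously. Use three runs, five plants per host and at least three inoculations per plant and strain. Score at 60 hours and fit a strain × host interaction, which tests whether D changes between assays.

In the chapter, report the assay difference and offer a weaker burst and detachment as possible causes. Drop the plan to treat tomato as a low-oxidant host.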